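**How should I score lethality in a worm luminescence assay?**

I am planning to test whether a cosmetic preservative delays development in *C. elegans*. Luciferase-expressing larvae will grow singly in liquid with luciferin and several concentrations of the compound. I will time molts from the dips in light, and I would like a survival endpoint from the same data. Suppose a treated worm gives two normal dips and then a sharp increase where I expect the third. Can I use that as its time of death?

**Best answer**

Log it as a suspected defective molt, and look at the worm before calling it dead.

In *lin-28; lin-46* double mutants in liquid, a steep rise in place of the fourth dip accompanies failure to shed the pharyngeal cuticle. Those animals also accumulate late-stage embryos, so a rise should not be equated with immediate death. The shedding link is established only for that mutant's fourth molt, and your increase could reflect some other injury.

To find out, stop a run after the rise and recover worms from the actual wells, matching each to its trace. Take normally dipping worms from the same plate for comparison. With differential interference contrast optics, check the head for cuticle stuck at the mouth or a torn pharynx. Check the vulval region too, since bursting also raises the signal.

If shedding has failed, report two completed molts and a defective third, along with the dose and culture conditions. Give these animals their own category, and leave the time of the rise out of your survival curve.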